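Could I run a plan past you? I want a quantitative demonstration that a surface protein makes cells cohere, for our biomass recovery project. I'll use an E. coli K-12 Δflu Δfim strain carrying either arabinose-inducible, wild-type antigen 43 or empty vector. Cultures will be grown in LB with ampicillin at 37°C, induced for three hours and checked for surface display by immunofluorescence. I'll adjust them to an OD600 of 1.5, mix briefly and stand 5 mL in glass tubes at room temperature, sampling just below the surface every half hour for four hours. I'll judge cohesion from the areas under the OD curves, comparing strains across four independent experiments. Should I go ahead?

Falling turbidity near the surface shows that cells have left that layer, so the question is whether anything besides cohesion could remove them while immunofluorescence looked normal. Single E. coli cells sink at very roughly a millimetre per hour or less, too slowly to explain rapid clearing, whereas aggregates settle much faster. Matching the starting OD gives both strains similar opportunities for collision.

Overproducing an outer membrane protein could cause lysis or alter cell shape. However, antigen 43 is native to this organism and induction lasts only three hours. Lysis extensive enough to mimic strong settling is therefore unlikely, and it would clear the tube without leaving the expected sediment. Attachment to glass is also a weak alternative, since the wall could hold only a small share of the several billion cells present unless they also stuck to each other.

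A false negative could arise if antigen 43 were accessible to antibodies but unable to reach its partners on neighbouring cells. Type 1 fimbriae can obstruct that short-range contact, but the fim deletion removes them, and K-12 lacks long O-antigen chains. Deleting flu also removes phase-variable background aggregation from the control. The wild-type protein retains its self-association surface, and brief mixing at room temperature is unlikely to strip it from the cells. The salt content and pH of an ordinary LB culture should permit binding. Swimming and continued growth could soften the contrast, but both should be limited in a dense, unshaken suspension that soon runs short of oxygen.

The plan can go ahead unchanged. The risk of mistaking another process for cohesion appears low, and a consistently smaller area under the curve would show, with fairly high confidence, that antigen 43 makes these cells cohere and settle under the tested conditions.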